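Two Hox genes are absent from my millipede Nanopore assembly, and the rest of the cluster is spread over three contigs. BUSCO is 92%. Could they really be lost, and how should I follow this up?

They could be lost, but an assembly gap is much more likely. Your cluster is already broken in at least two places, and 92% BUSCO leaves plenty of room for two missing genes. The other main possibility is that they're present but unrecognised, because of Nanopore frameshifts or real divergence. Hox3 and fushi tarazu are particularly easy to miss in arthropods.

I'd work through these in order, stopping when you find them:

1. Search the whole assembly, including small contigs and purged haplotigs, using tblastn (E-value 1e-5) and miniprot. Include any other trial assemblies, since even a lower-scoring run can hold different genes. Use proteins from the millipedes Helicorthomorpha holstii and Trigoniulus corallinus and the centipede Strigamia maritima. Confirm hits with a gene tree, since homeodomains look much alike. A frameshifted hit usually just needs polishing.
2. Map the order of the Hox genes you have. If the missing ones belong at contig ends, suspect gaps. If their expected neighbours share a contig, inspect the interval for clipped reads or coverage changes indicating a misjoin.
3. Search all the raw reads with DIAMOND blastx using `--long-reads --more-sensitive`, which tolerates frameshifts. This is the most decisive quick test. Include the full Hox set, so the recovered genes act as positive controls. Convincing hits at comparable depth mean the assembler dropped the genes.
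4. Reassemble those reads with Flye, together with reads mapping to the three contigs, then polish and check that reads span each join. If that fails, try a different assembler on the whole dataset. If you used wtdbg2, you could also run it with both ordinary and homopolymer-compressed k-mers, since the assemblies can break in different places, and combine them with quickmerge if one spans the other's gaps.
5. If the reads show nothing, search any Illumina data or transcriptomes, ideally embryonic, or try degenerate homeobox PCR. A positive result is informative, but a negative one is weak evidence.

I'd only claim loss with a continuous, read-supported interval between the flanking genes and no copy elsewhere in the assembly or reads, since Hox genes can relocate. A decayed remnant or the same absence in a close relative would strengthen the case. Until then, report them as "not recovered".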